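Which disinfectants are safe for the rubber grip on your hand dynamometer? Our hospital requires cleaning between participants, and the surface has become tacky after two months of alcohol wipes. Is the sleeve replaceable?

Alcohol-free quaternary ammonium wipes are usually the best bet for rubber, but I'm not the manufacturer, so confirm compatibility for your model and get infection control's approval. Observe the contact time, wipe off residue with a damp cloth and dry. Avoid routine alcohol, strong bleach and immersion.

The alcohol has probably degraded the surface. Try mild soapy water once, and if it's still tacky when dry, the grip needs replacing because it can't be cleaned reliably. Some sleeves slide off while others are bonded, so send the supplier the model number and a photo before pulling at it, and ask about warranty cover.

Meanwhile, ask infection control about a thin disposable cover for each participant. Keep it on for maximum grip measurement as well as testing, since it changes friction.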